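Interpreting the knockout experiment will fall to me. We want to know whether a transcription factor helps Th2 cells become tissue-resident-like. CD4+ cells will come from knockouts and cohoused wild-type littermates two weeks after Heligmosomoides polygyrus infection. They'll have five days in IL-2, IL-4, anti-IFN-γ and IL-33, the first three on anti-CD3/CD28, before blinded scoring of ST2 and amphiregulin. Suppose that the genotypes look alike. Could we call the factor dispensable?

People will ask first about differences in microbiota or genetic background, but cohoused littermates cover that.

I'm more concerned that we'd be testing a late developmental step while reimposing the stimulus for an early one that the cells have finished. If doing so holds back the late step, it holds back the controls as well. Two groups can then agree simply because neither had much chance to do the thing being measured.

Our cells will be primed by infection, and anti-CD3/CD28 is the reimposed stimulus. In wild-type cells from this model, it lowers both the fraction and the number that become ST2+, and IL-33 barely offsets it. How that happens is unresolved, but the consequence for us is clear. With wild-type values near the floor, even a real defect would leave little gap, and I could dismiss a factor that matters. A match under these conditions wouldn't justify "dispensable".

The comparison needs to be run without anti-CD3/CD28, because IL-2 plus IL-33 alone is what brings these cells to the tissue-like state. I'll plate both genotypes at 0.5 million cells/mL in uncoated wells, with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33 for five days, dropping the unneeded IL-4 and anti-IFN-γ. IL-2-only and antibody-stimulated wells will be the low controls. Once I see ST2 on about half of the wild-type IL-4-expressing cells, I'll compare the genotypes by GATA3+ST2+FOXP3− counts and secreted amphiregulin.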